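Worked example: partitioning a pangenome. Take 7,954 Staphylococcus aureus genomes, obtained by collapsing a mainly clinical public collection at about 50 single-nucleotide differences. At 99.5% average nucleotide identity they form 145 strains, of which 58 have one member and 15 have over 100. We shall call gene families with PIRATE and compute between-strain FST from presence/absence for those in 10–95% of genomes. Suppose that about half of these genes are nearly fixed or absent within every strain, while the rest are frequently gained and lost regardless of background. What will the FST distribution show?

It helps to follow a gene from the collection to its score. Collapsing near-identical genomes removes much outbreak redundancy, including some recent gains and losses, but 99.5% identity still allows thousands of nucleotide differences within a strain. That leaves ample history for mobile genes to vary. Assembly gaps and family splitting can then turn true presences into absences, though errors of a few percent would only pull fixed genes modestly below one.

The frequency filter is where uneven sampling matters most. A gene needs about 800 carriers to pass, so one fixed in a single huge strain can qualify while one fixed in twenty tiny strains is left behind. The large strains also dominate a sample-weighted FST. This affects which genes you see and their exact scores. To erase the contrast, however, the large strains would have to behave differently from the patterns you have specified. A gene nearly fixed or absent in every strain has little within-strain variance under any weighting, while one that turns over regardless of background has similar frequencies in all the large strains.

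The 58 singletons might also worry you, because each necessarily looks fixed for every gene. They make up 40% of the strains but only 0.7% of the genomes. Even without a sampling correction, random allocation among 145 groups would explain only about 144/7,953, or 2%, of the variance. They would cause serious inflation if you weighted raw strain frequencies equally, so use the usual sample-size-aware estimator.

You should see a bimodal distribution, with one peak near one, roughly 0.8–1, and another near zero, probably trailing up to 0.2 or so through shared ancestry within strains. Each will hold about half the scored genes if your supposed split applies after filtering. The separation reflects real differences in gene behaviour, while the exact proportions describe this mainly clinical collection.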